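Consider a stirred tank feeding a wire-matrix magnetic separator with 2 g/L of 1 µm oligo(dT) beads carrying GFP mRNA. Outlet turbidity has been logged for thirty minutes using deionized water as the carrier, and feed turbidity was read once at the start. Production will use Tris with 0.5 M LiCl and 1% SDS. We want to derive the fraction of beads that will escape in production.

The usual approach divides outlet turbidity by initial feed turbidity, assuming that unscreened charges keep beads single in water. That assumption can fail within minutes. Loaded beads can reach roughly 3–6 µm in vigorously stirred water, yet remain near 1.1 µm in high-salt SDS buffer.

Write turbidity as τ = k(d)c, where c is mass concentration and k depends on particle size d. If the escaping fraction is p(d), then, approximating the feed by one size,

τ_out/τ_feed,0 = p(d) × k(d)/k(d₀).

Agglomeration lowers k. It also lowers p, because magnetic force grows as d³ for compact clusters while drag at a given speed grows as d. Both effects flatter the separator. The ratio gives production losses only when d and the initial size d₀ both equal the production size. The procedure follows from that condition.

1. Match the production size by repeating the run with loaded beads in process buffer. This matters most.
2. Set d₀ by probe-sonicating before each run, using one minute at about 50 kW/m³ in 0.4 L. Calibrate in water with P/V = ρ·cp·ΔT/Δt, the product of density, specific heat capacity and heating rate.
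3. Verify d immediately and every five minutes under stirring, with microscopy as confirmation. Collisions increase with concentration, so test the most concentrated feed first.
4. Continue sizing during separation. If d holds and turbidity is in its linear range, the ratio equals p. Otherwise, resonicate or model the measured distribution.
5. Restore d₀ after any storage, even in buffer. For freeze-dried beads, use ten seconds at about 1,350 kW/m³ in 15 mL.
6. Assay binding capacity and RNA integrity. Only capacity after the milder sonication is known to hold up.

The derivation requires no particular mechanism. RNA bridging and stabilization by SDS are inferences, testable with unloaded oligo(dT) beads and detergent-free buffer. Other beads, lysates and dilute wash or elution buffers each need their own size check.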